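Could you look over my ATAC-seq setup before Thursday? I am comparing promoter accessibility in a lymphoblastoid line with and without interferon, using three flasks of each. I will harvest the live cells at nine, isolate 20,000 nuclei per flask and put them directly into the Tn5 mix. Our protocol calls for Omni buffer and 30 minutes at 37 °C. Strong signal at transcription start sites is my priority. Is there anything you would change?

ATAC-seq reads arise where Tn5 inserts adapters into accessible DNA, so they pile up at active promoters. How sharply they do so depends on both temperature and fixation. In formaldehyde-fixed nuclei, 37 °C sacrifices start-site enrichment and 55 °C improves it. Your nuclei go directly from living cells into the reaction, so they are native, and the extra heat would reduce enrichment. Run all six samples for 30 minutes at 37 °C in Omni buffer, then purify and amplify as you normally do.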